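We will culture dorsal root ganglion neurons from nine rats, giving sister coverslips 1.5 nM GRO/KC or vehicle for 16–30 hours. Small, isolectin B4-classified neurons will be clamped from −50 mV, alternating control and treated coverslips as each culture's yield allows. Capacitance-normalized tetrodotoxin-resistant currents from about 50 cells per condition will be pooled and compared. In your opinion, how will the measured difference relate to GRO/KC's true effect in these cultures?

The main thing to weigh is whether pooling could turn differences between rats into an apparent treatment effect. That would require cultures with unusually large or small currents to contribute mostly to one condition. With sister coverslips and alternating recordings, each rat should contribute similarly to both, and time in culture is balanced too. For scale, even if a tenth of the sampling shifted between cultures differing by 30%, the bias would be only about 3%. Shared origin matters more for your confidence interval than for the difference itself.

Holding at −50 mV also inactivates most Nav1.9 and some Nav1.8, so you will mainly measure the Nav1.8 current available at that voltage. Both groups get the same protocol, so this defines the endpoint and would complicate interpretation only if GRO/KC appreciably shifted inactivation.

I would expect your measured difference to reflect GRO/KC's true effect on that current density in both direction and approximate size, subject to ordinary sampling error. Report the isolectin B4 classes separately and include culture in the analysis, which should leave the estimate much the same while giving an appropriate interval.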